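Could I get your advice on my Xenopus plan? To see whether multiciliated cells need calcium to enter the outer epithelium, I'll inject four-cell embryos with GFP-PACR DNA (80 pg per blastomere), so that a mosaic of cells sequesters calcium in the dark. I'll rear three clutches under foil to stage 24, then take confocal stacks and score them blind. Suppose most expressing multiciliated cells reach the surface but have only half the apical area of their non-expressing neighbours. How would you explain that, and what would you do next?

I picture a cell that inherits the plasmid and starts making GFP-PACR after zygotic transcription begins. Under foil, the protein stays in its calcium-binding state. The cell moves outward, wedges into a junction between outer cells and begins widening its apex with actin. Each calcium rise is blunted, though probably not abolished, because a buffer has finite capacity. That could leave enough signal to arrive but too little to expand normally.

Could the cell simply be burdened by DNA or a bulky foreign protein? That burden would have to halve its apex while leaving it able to differentiate and reach the surface. This is an ordinary DNA dose for mosaic expression, and these cells generally insert well while carrying fluorescent fusions. I think it is the less likely explanation, except perhaps in the very brightest cells, although non-expressing neighbours cannot formally exclude it.

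Then I think about the foil coming off. Blue light, including the GFP excitation laser, makes PACR release calcium in a living cell. But the apex took an hour or more to build, so brief imaging is unlikely to halve it. Fixing under red light would remove the concern altogether.

Assuming the comparison is with non-expressing multiciliated cells, my reading is that calcium is needed within the cell for normal apical expansion. I would not conclude that the initial entry is calcium-independent, since residual signals may suffice for it. Next, I would compare GFP-PACR with a calcium-binding-dead version at matched brightness, expecting normal apices with the mutant, and use a red calcium indicator to confirm that transients are damped. I would also follow apical area with a red actin marker, avoiding blue light until the end, and score later stages to learn whether expansion is slowed or permanently stalled.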